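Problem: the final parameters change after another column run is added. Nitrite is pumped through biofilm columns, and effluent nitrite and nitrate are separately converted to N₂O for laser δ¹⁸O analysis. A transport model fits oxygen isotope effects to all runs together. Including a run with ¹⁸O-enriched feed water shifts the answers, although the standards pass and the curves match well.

Suspect rapid oxygen exchange between nitrite and water. Labelling amplifies errors in modelling it, and combining runs mixes that bias into the answer.

To check, supply matched columns with unlabelled, +25, +55 and +110‰ feeds in triplicate. Solve each column separately and chart every parameter against feed-water δ¹⁸O. Even the better-constrained nitrate term, ⅔εoxidation + ⅓εwater, needs checking. Genuine effects stay constant, so merge runs only when no trend appears. Report persistent drift as model uncertainty, and provisionally prefer near-natural feeds for field applications.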